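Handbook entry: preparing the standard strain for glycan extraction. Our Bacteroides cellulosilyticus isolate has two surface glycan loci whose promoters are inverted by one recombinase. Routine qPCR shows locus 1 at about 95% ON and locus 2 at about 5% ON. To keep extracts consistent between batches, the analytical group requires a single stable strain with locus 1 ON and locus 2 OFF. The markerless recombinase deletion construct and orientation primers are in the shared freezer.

Deletants mostly inherit the prevailing orientations. Recovering a rare combination can therefore require temporarily supplying the recombinase on a plasmid and curing it. The requested combination already accounts for at least nine cells in ten, so simple deletion is sufficient.

1. Resolve three or four independent integrants, because any one might have started from a minority cell.
2. Confirm deletion and vector loss by PCR, because counterselection also yields wild-type cells.
3. Type both promoters in two deletants per integrant. At p = 0.9, ln(0.05)/ln(1 − p) rounds up to two independent clones for 95% confidence, so this leaves spares.
4. Restreak several independent ON/OFF isolates, so that a stray mutation in one can be recognized.
5. Retype after passage, because another recombinase could keep the switches moving.
6. Sequence both switches and measure both transcripts, since repeat number can vary and orientation alone does not establish expression level.
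7. Check settling before harvesting by optical density, because clumps make the reading unreliable.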